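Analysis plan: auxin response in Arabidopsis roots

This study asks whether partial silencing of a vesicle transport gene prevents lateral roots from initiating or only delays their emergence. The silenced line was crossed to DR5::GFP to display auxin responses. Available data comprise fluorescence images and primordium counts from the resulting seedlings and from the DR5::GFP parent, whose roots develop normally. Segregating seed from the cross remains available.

The customary analysis would compare the two fluorescent lines, but a reporter tolerated by normal roots might turn a delay into a block in weakened ones. Because that risk is unknown here, we will grow silenced and unsilenced siblings together, each with and without DR5::GFP, and count primordia and emerged laterals in cleared roots. If silencing's effect differs with the reporter, we will treat its chromosome as a modifier. Reporter-free plants will supply the diagnosis and endogenous auxin-responsive transcript measurements. We will accept GFP data only if severity matches and has room to increase.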